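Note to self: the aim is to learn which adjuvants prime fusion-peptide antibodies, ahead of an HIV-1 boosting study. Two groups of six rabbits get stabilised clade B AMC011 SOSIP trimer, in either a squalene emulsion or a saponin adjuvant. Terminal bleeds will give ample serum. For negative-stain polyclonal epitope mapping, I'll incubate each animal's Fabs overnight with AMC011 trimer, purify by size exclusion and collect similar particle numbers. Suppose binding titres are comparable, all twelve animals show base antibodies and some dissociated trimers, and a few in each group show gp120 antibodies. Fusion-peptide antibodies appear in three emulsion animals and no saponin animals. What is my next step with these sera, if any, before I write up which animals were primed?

Three of six against none of six looks suggestive, but start with what an animal must do to score positive. Its Fabs have to be abundant enough, stay bound through size exclusion and sit on trimers intact enough to classify. That is a higher bar than having been primed.

Comparable titres argue against a general failure of the saponin immunisation, although they may mostly reflect base antibodies. Similar particle numbers make unequal sampling an unlikely explanation, and visible base Fabs in all twelve show that digestion and complex formation worked. Using the matched trimer also removes strain mismatch as a concern.

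The dissociated trimers are harder to dismiss. Base antibodies could account for them, but antibodies binding around the fusion peptide, near the protomer interface, might also destabilise the trimer overnight. Those complexes would then be lost during purification or classification. Base Fabs could also crowd out weaker neighbours. Seeing some dissociation in every animal doesn't show that the same antibodies were lost from each, so the three positives are credible while the nine negatives remain ambiguous.

Collecting more particles would retain that bias, and crosslinking the trimer could alter the very epitope you care about. With ample serum, the useful measurement is one that needs no intact trimer and lets whole IgG bind with both arms, which should help reveal weak responses.

Before writing up, I would titrate all twelve sera in an ELISA against the AMC011 fusion peptide, tethered through its C terminus so the N terminus stays free. Use a scrambled peptide to establish background, and check that the three microscopy positives react, since antibodies needing the surrounding trimer surface may miss the peptide. Count specific binding in either assay as evidence of priming, and describe the remainder as having no detected response. I am fairly sure this step is worth doing, but cannot predict whether saponin animals will turn positive, and with six rabbits per group any surviving adjuvant difference would remain tentative.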